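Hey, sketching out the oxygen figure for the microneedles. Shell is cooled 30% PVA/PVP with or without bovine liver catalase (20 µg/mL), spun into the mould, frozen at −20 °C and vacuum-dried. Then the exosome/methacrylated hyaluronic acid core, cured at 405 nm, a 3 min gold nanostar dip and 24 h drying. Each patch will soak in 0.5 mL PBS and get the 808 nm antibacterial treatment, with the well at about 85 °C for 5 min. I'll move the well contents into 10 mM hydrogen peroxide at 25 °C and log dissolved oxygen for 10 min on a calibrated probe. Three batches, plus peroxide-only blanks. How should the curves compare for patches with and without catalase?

Imagine the blanks are flat, the probe is calibrated and all three batches agree, yet catalase appears to do nothing. None of those checks shows whether the enzyme was still active when it met the peroxide, so it's worth tracing its history backwards.

The last step is the most damaging. Bovine liver catalase loses activity within minutes at around 60 °C, and yours will spend five minutes hydrated at 85 °C. The PVA/PVP shell will be swollen or dissolved by then and should offer little protection. Transferring the whole well recovers the protein, but cooling won't restore the unfolded, haem-containing tetramer. I'd expect nearly complete inactivation.

Freezing, drying and 405 nm curing could each cost some activity, but the cooled polymer matrix is fairly protective, and partial losses alone would probably leave a measurable signal. The gold nanostars might decompose a little peroxide, but that should be slow at neutral pH and 25 °C, and common to both patch types.

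I'd therefore sketch two nearly overlapping curves, close to the peroxide-only blank, with little or no extra oxygen from the catalase patches. To show that fabrication preserves activity, add matched patches soaked without irradiation, where catalase should give a clear rise. Free catalase with and without the same heating would confirm the cause. If the treatment needs oxygen generation after irradiation, keep the temperature around 45 °C and verify activity, or add the enzyme after heating.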